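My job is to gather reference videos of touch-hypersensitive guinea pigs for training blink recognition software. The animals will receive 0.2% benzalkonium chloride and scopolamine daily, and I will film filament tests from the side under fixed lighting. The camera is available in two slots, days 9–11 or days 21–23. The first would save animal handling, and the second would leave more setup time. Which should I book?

Both slots give the same label to animals at different points in an exposure. That works only if the response keeps its direction, and freshly injured tissue can behave very differently from chronically irritated tissue.

In the earlier slot I would film corneas that hardly register touch, probably because of acute injury. My software would learn that missing blinks mean hypersensitivity.

This model is nearly numb around day 10 and hypersensitive by day 21, although the dosing never changes. I will book days 21–23 and continue both agents through filming, with veterinary checks and humane endpoints covering the ulcer phase. On day 21 I will confirm that swelling and ulcers have largely gone, dryness persists, and blinks occur at longer filament lengths than in saline controls.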